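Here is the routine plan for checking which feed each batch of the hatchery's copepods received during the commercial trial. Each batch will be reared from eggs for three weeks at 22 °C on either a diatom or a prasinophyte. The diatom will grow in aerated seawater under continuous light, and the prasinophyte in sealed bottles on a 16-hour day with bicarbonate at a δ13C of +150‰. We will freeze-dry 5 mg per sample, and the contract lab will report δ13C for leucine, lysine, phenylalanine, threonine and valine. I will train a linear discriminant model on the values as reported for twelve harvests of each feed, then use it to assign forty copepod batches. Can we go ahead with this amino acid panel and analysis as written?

The unusual feature is the enriched bicarbonate. It could make the model separate the feeds by carbon source rather than by their characteristic amino acid patterns, and the differences in lighting and aeration are likewise tied to feed. That would undermine a general diatom versus prasinophyte fingerprint. Here, however, the aim is only to identify which of these two cultures a batch ate, so the label is useful signal. Using the values as reported preserves it, whereas centring each sample on its mean would discard much of it.

Could the label vary too much? Dilution by seawater carbon and drawdown in sealed bottles may shift it between harvests. Drawdown tends to make the algae heavier still, away from the air-fed diatom, and twelve harvests per feed will capture the variation. At +150‰, the enrichment is also far too slight to disturb growth.

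Could a model trained on algae fail on animals? All five amino acids are essential to copepods, so their carbon skeletons pass from the diet with little isotopic change. Any trophic offset or contribution from gut microbes should be small beside the likely gap between feeds. Three weeks of growth from eggs leaves negligible maternal carbon, and each batch receives a single feed, so a two-class model is appropriate.

Could the measurement or statistics blur the result? Freeze-drying does not materially alter these values, and 5 mg is normally ample. Derivatisation adds carbon, but the routine correction applies to both groups. Five correlated predictors and twenty-four training samples could make individual coefficients unstable, but should not confuse such widely separated classes.

Yes, go ahead with the panel and analysis as written. The forty batches should fall into two clearly distinct groups, and confidence in their assignment is high.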